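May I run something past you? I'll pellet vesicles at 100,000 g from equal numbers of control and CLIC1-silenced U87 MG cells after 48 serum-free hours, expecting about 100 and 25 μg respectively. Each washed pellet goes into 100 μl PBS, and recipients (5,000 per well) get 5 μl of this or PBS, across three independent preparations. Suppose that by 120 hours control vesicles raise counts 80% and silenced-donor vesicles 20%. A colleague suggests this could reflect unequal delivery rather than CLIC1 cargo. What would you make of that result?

The first thing to work out is how much material reaches each well. A 100 μg control pellet in 100 μl gives 5 μg per 5 μl dose, whereas a 25 μg pellet from silenced donors gives 1.25 μg. Matching donor numbers and resuspension volumes therefore carries the fourfold difference in yield straight through to the recipients.

For unequal delivery to explain the result, a quarter of the dose would need to give about a quarter of the effect. That is just what the figures show: 80% divided by 5 μg and 20% divided by 1.25 μg both give 16 percentage points per microgram. The dose response need not be linear, so this does not prove that the vesicles are equally potent, but the expected dose difference is large enough to account for the entire gap. Independent preparations would reproduce the same imbalance, and the PBS wells cannot reveal it.

Silencing could also alter vesicle size, uptake or the share of pellet protein that is actually vesicular. Nothing given indicates how large those changes might be, and none is needed to explain the result. They would matter chiefly if a difference persisted at matched doses.

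The colleague's objection holds. The result would show that material pelleted from silenced cells provides less growth stimulation per donor cell, most simply because there is less of it. It would not show that CLIC1 cargo drives growth. The next step is to compare both preparations at matched doses, including 1.25 and 5 μg per well in equal volumes, with particle counts and a blot confirming CLIC1 depletion in the vesicles. If control vesicles at 1.25 μg also give about 20% and the curves overlap, yield explains the difference. If silenced-donor vesicles remain weaker with comparable uptake, a cargo effect is supported, and restoring vesicular CLIC1 would help test whether that protein is responsible.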